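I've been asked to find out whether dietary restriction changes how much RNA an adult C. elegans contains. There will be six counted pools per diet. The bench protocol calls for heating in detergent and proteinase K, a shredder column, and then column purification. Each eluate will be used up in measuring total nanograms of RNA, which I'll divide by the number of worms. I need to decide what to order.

I'll keep the bench protocol and order its usual reagents. The step that deserves a moment's thought is the heated digestion, because C. elegans treated that way give degraded RNA, and a concentration reading doesn't reveal it. If these eluates were headed for full-length cDNA sequencing, I would drop the digestion, chill the animals in RNAlater on dry ice, and bead-mill them in RLT buffer.

Here, though, the amount is the entire result. Every eluate is consumed in the measurement, and nothing afterward needs whole transcripts. Digestion followed by shearing and column purification recovers about as much RNA as the cold milling procedure, so changing over would improve a property that nobody is measuring. The shredder and purification columns stay in, since it is that complete workflow that is adequate for yield.

My effort belongs in counting the worms accurately, matching their ages and keeping elution volumes equal. I'll digest, shear and purify all twelve pools in the same way, then report nanograms per worm for each diet.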